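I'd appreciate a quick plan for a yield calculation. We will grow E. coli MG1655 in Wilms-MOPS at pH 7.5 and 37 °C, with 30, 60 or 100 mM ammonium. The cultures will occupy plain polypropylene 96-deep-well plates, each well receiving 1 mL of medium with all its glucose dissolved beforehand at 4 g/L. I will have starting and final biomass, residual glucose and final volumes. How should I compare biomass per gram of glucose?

Use the ordinary batch yield. Ammonium complicates glucose accounting when the sugar comes from crystals in the silicone of standard 96-well FeedPlates. There, in cell-free Wilms-MOPS at pH 7.5 and 37 °C, levels above roughly 20 mM reduce measurable delivery by about half, and the plate must be calibrated in the actual medium. Your glucose is all in solution from the outset, so you know the dose and have no release rate to determine.

Each well starts with 4 mg of glucose. Multiply the residual concentration by the final volume and subtract that mass from 4 mg to obtain glucose consumed. Convert both biomass readings to dry mass per well, using the corresponding volumes, and calculate

yield = (final dry mass − starting dry mass) / glucose consumed.

Harvest all conditions at a comparable stage, ideally soon after growth stops. Work out the yield for each replicate, then compare the means and their spread across the three ammonium levels, using the same 4 mg starting dose throughout.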